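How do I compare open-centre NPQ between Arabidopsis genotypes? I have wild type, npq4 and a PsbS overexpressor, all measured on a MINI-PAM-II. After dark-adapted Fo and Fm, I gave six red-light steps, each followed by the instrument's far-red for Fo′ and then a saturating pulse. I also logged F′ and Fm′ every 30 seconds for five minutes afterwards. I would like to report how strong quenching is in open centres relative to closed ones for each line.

The usual calculation compares exported Fo′ with Fo, but it assumes a constant measuring beam. On this model, switching on far-red can strengthen that beam. Fo′ then reads high, and weak quenching such as that in npq4 may disappear altogether.

Put an inert fluorescent standard in the clip, keep your settings, and find g = signal with far-red / signal without. Rule out an additive offset using a non-fluorescent blank. Divide all far-red readings by g, then subtract photosystem I fluorescence throughout, trying constants around 30% of Fo.

Your ratio is [(Fo/Fo′ − 1) × Fm/Fo] / (Fm/Fm′ − 1). Never use an Fo′ that software derived from Fm′, because it presupposes equal quenching in both states.

Verify the ratio with your recovery series. Leaf by leaf, regress Fm/F′ − 1 on Fm/Fm′ − 1, including only points with centres almost fully and equally reopened. Each pair is nearly simultaneous, so the slope estimates the same ratio without a relaxation delay between states. The intercept should lie near Fm/Fo − 1.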